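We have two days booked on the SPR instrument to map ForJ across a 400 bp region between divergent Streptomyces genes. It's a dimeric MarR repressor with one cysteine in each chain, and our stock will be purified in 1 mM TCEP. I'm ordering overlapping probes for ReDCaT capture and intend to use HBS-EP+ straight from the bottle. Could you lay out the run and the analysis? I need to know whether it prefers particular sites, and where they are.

A quick screen in that buffer could wrongly tell you that ForJ has no sequence preference. Expect the oxidized protein to give very strong responses on all your probes. Its specific sites appear only with reductant, and bottled HBS-EP+ has none. Oxidized ForJ forms a species of twice the dimer's mass, probably through its cysteine, although nobody has shown that this causes the large signals.

1. Add fresh DTT to 1 mM in the HBS-EP+ on each day, and use it for both running and protein dilution. This is the step that decides whether you get a map. Your TCEP purification is fine, but don't rely on it to replace DTT in the assay.

2. Capture each probe and record its DNA response, keeping a reference surface without the test probe.

3. Inject ForJ at 10, 100 and 1,000 nM, at 50 µL/min, with 60 seconds of binding and 60 seconds of dissociation. Don't drop 1,000 nM to save time, as specific binding can be weak, with a KD of a few hundred nanomolar. Strip the probe and capture afresh between injections.

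4. Read the reference-subtracted response late in each injection. For one dimer per probe, calculate Rmax = captured DNA response × (dimer mass/probe mass) × 0.78, and then %Rmax = 100 × response/Rmax.

5. If every probe responds, repeat the set with one protein batch, with and without DTT. Use the DTT run if it leaves discrete sites. If everything still binds, try dilution, salt or competitor DNA, and look for aggregation. If nothing binds, try more protein and consider whether that binding requires oxidation. If your booking leaves no room for the comparison, use DTT.

6. Plot %Rmax against probe position and align the positive probes. Report the sequences they share as the ForJ sites, measured in 1 mM DTT.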